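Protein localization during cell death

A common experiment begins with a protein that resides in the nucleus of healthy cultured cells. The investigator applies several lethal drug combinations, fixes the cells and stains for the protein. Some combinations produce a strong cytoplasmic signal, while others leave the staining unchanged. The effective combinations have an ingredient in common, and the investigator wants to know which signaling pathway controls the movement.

The common ingredient cannot settle this question. One combination may release the protein selectively while another lets many nuclear proteins escape, and the images can look identical. Replication reproduces either outcome, and a death inhibitor can block either.

Image a second nuclear protein under every combination. Choose one of similar size and resting localization, preferably a paralog that does not share the proposed regulation. Avoid histones and lamins, which can remain in leaky nuclei. Match cell type, labeling and timing, and sample before cells rupture.

For both proteins, calculate C/(C+N), where C and N are background-subtracted, integrated cytoplasmic and nuclear intensities. Judge shifts against variation among untreated replicates, and confirm them by fractionating the endogenous proteins.

Interpret each combination separately. Movement of the target alone shows selectivity relative to that comparator and justifies testing individual ingredients, followed by inhibitors and genetics. Movement of both means that release is not specific to the target, even if it is selective under another treatment. Two proteins provide thin evidence for general leakage, so test that explanation directly with an inert nuclear reporter.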